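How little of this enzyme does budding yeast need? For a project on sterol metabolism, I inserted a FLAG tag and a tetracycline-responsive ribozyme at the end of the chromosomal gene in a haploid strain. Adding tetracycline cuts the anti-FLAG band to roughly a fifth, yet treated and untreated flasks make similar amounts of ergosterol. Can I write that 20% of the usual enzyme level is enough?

Best answer: Your bands both come from an engineered gene, whose insert may have changed expression before you added tetracycline. A fifth of a fivefold excess would be entirely normal. Grow the original and engineered strains with and without tetracycline, in biological triplicate. Measure ergosterol throughout, and quantify the enzyme by native-protein antibody or targeted mass spectrometry, since anti-FLAG cannot detect the original. Multiply your remaining fraction by the ratio of untreated engineered to untreated original enzyme levels. That gives the fraction of normal. Until then, claim only a reduction within the engineered strain.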